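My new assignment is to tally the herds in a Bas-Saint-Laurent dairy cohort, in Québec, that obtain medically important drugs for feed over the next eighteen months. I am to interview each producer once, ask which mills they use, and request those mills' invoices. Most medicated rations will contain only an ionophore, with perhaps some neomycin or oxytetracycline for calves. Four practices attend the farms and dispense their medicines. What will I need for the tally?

A mill invoice records only what that mill sold, so a premix dispensed by a practice won't be there. My interviews could miss the same herds, though nobody knows quite why. And since the producers choose which mills I hear about, my two sources aren't even independent. A perfect match wouldn't validate my tally.

Above all, then, I need prescriptions and premix sales from all four practices, including paper prescriptions and earlier ones still in force. For each herd, I'll follow every prescription to a delivery, a practice sale or no purchase, calling it unfilled only after checking the sales. I'll also work backward from deliveries, as a few may lack a valid prescription.

I'll keep ionophores out of this comparison, or they'll swamp the few herds I care about. Any purchase or reported use puts a herd in the tally, while unfilled prescriptions get their own sheet.

I'll write to the practices first. Any extra buyers go in, and if I can't get the records, I'll present the tally as a minimum.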